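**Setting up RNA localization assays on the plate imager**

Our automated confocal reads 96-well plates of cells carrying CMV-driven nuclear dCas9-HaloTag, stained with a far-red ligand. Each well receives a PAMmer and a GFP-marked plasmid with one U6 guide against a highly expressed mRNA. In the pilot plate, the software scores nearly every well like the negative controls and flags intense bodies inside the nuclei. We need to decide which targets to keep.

Dropping these targets as undetectable could mistake a plate-wide guide shortage for many separate failures. Whatever its tag, dCas9 made in excess of guide tends to settle in nucleoli.

1. Rebuild a few plasmids with three and six copies of the whole guide cassette. Give every copy a U6 promoter, spacer, scaffold and terminator so that each adds to the supply. This step matters most.
2. Propagate them in recombination-deficient bacteria and verify the cassette count, because repeats can be lost.
3. Use Tet-On dCas9 where feasible, since surplus protein raises cytoplasmic background. Choose a doxycycline dose that leaves guide-free wells with visible nuclei and dark cytoplasm.
4. Include PAMmers, because relocation is otherwise partial, and scan after about 24 hours.
5. Score about 100 GFP-positive cells per condition as (cytoplasmic mean − background)/(nuclear mean − background). Use copy-matched non-targeting wells to set the baseline.
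6. Compare one, three and six copies before rescreening, because the best number for this setup is unknown.
7. Validate retained targets by single-molecule FISH, since relocation cannot establish specificity.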